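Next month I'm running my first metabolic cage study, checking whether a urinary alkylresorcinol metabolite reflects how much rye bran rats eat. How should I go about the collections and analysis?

Collect complete 24-hour urine and compare metabolite levels with weighed bran intake.

1. Feed a purified, cereal-free diet for a week, then a control and three bran levels for another, with six to eight rats each. Assay the bran's alkylresorcinols.

2. Acclimatize rats to the cages for two to three days, then collect for two days into chilled tubes. Weigh food and spillage, and keep crumbs out of the urine.

3. Record urine volume, centrifuge and freeze aliquots at −80 °C. Keep funnel rinses separate, counting their metabolite toward daily output.

4. Measure DHPPA, ideally with DHBA, by LC-MS/MS or electrochemical HPLC after glucuronidase/sulfatase treatment, using an internal standard.

5. Regress both concentration and µmol/day on individual intake, using creatinine to flag incomplete collections. With uniform housing, multiplying by volume may add more error than it removes. Keep concentration unless output fits convincingly better, volume varies with diet or you need the fraction excreted.

Practice with water first to check each cage's recovery.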